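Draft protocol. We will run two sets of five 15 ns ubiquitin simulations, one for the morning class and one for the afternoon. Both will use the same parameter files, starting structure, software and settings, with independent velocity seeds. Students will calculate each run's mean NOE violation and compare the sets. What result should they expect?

Comments. The error bars come from repeats on one molecule, and such bars can hide a verdict's dependence on the case chosen. Evidence for weak gene flow, for instance, can change with the species included. Force-field rankings likewise shift between proteins, and so require pooled replicates, many proteins and several metrics.

That trouble needs a difference between models whose size depends on the protein. These sets use identical models. Only the seeds differ, which replicates capture, and any inflation from separate scoring affects both alike. Proceed as drafted.

1. Score all ten runs over the same window.
2. Calculate the difference between set means and its 95% interval.
3. Expect that interval to include zero about nineteen times in twenty.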